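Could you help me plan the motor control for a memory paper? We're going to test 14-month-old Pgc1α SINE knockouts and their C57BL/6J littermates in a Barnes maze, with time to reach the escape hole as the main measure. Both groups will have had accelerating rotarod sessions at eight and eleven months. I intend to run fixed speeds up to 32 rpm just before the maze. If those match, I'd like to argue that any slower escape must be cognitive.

That argument needs intact movement, and your proposed control can't establish it. Once past a year, rotarod-experienced mice of this line match equally experienced littermates on both accelerating and fixed-speed tests, yet show a deficit on a reversing rod that is new to them. Expect your control to look clean even with an impairment present.

Here is what I would do.

1. Most importantly, add two trials at 10 rpm in which the rod reverses about every 15 seconds. Allow up to 5 minutes each and compare the times to fall.
2. Run the fixed speeds and repeat the accelerating protocol in the same week, so that all the motor data describe mice of maze-testing age.
3. Describe the eight- and eleven-month sessions wherever you present a rotarod null.
4. In the maze, record errors, path length and walking speed as well as escape time.

A reversal deficit wouldn't prove that movement explains slower escape, but it would rule out claiming normal coordination. If you see one, report it and base the memory argument on measures that depend less on speed, such as errors.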